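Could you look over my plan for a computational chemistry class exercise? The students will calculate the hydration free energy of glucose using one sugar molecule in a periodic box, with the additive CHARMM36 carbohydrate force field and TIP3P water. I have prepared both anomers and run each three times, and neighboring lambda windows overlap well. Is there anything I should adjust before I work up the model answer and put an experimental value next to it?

You can go ahead with the published parameters. Glucose does need special handling in AMOEBA, where hydroxyl oxygen quadrupoles are habitually scaled to 0.6–0.7 on the strength of small-alcohol fits. That habit makes its hydration free energy several kcal/mol less negative, and the remedy in dilute solution is to restore the full values. Additive CHARMM36 uses fixed point charges and has no atomic quadrupoles, so you have nothing to restore. Do not enlarge the charges to imitate that remedy.

Work up your runs in the ordinary way. Discard equilibration, estimate the free energy of decoupling the sugar from water, and reverse its sign. If your protocol also removed intramolecular electrostatics, add the free energy of removing them in vacuum. Take the uncertainty from your three repeats, and give α a weight of 0.36 and β a weight of 0.64.

Show the students the commonly cited −25.5 kcal/mol, explaining that glucose's very low volatility makes it uncertain. Report any gap as it stands, since both the force field and the reference may contribute.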